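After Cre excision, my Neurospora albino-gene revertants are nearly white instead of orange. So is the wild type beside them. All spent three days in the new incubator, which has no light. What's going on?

The dark incubator is almost certainly the cause. Neurospora needs blue light to switch on its albino genes in the mycelium, so even wild type stays pale without it. Conidia make some pigment in darkness, but a mostly mycelial culture can look nearly white.

Move the cultures under ordinary white fluorescent or LED light at about 22 to 25 °C, with any caps loose because pigment synthesis needs oxygen. Colour should start within several hours and be obvious in a day or two. Include the unexcised albino parent as a negative control, and use fresh subcultures if these have dried out.

If the revertants turn orange with the wild type, carry on. Only if they stay pale while it colours should you sequence the excision junction and check for leftover unexcised nuclei.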